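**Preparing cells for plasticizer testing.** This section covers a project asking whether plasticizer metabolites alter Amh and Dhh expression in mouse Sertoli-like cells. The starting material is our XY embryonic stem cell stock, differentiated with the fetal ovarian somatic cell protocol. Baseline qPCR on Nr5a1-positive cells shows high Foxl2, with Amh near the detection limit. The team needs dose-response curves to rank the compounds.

1. Keep the early induction unchanged, preferably using 10% KnockOut Serum Replacement, because it establishes Nr5a1 expression.
2. Add 20 μM IWR1 on day 4. Without this WNT inhibitor, the cells become ovarian-like and the curves describe the wrong cell type.
3. Maintain 20 ng/mL BMP4 and 2 ng/mL FGF9. BMP4 permits Sertoli-like differentiation here despite favoring ovaries in embryos, and more FGF9 cannot replace IWR1.
4. Sort Nr5a1-high, Sox9-high, PDGFRα-negative cells around day 8, since earlier cultures are incompletely differentiated. Confirm strong Amh expression before dosing, so that decreases are measurable.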